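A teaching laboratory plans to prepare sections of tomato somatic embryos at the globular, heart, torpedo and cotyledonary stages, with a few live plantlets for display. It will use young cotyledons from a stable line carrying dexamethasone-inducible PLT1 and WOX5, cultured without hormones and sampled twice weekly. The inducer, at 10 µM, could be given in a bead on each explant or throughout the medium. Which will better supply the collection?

The second option applies far more stimulus overall, and so appears to promise more specimens. That expectation holds only while yield rises with input, and many processes pass through a maximum. When ketones in natural organic matter are chemically labelled, a large excess of reagent gives scarcely more product than an underdose. The reason is unknown.

In this case the input is inducer exposure and the product is a complete developmental series. The chemical example cannot locate the maximum, but these lines are known to stall on 10 µM medium. They form abundant globular structures that fail to progress, possibly because they compete or overexpress the transgenes. The laboratory would collect the first stage repeatedly and never complete its set.

The bead is therefore the better choice, since its smaller crop of embryos can develop into whole plants. Set 10 µl drops of sterile 1.6% alginate in 1% calcium chloride. Equilibrate them in liquid medium for more than an hour, and again with 10 µM dexamethasone added. Place one on the upper surface of each explant, on medium lacking inducer. Expect embryos at about four weeks, and reserve some cotyledonary ones to grow on without dexamethasone, starting the cultures at least eleven weeks before the display.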